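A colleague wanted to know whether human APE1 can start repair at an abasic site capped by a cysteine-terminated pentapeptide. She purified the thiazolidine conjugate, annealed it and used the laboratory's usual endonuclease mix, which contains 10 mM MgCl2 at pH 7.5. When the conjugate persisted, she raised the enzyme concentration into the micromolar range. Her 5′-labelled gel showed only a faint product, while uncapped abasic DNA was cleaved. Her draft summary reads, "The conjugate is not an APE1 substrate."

Review: The summary goes beyond the evidence, since every reaction used a magnesium concentration that suppresses cleavage of this kind of conjugate. Extra enzyme does little to compensate, and the uncapped control shows only that the protein is active.

She should add a series in 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. These are nucleotide incision conditions. Magnesium is the decisive change, so she must account for EDTA arriving with the DNA or protein.

Using freshly annealed duplex, she should titrate APE1 from 0.1 to about 600 nM and sample over 40 minutes at 30°C. Expect a plateau near 20 nM, with roughly half the conjugate gone in 15 to 20 minutes. Past the plateau, waiting longer helps more than adding protein.

The faint product could come from contaminating abasic DNA, so she should quantify the conjugate band itself against enzyme-free and 10 mM EDTA controls. Finally, a 3′-labelled version should yield a fragment that migrates behind the uncapped product. That fragment, together with loss exceeding the controls, would establish incision.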